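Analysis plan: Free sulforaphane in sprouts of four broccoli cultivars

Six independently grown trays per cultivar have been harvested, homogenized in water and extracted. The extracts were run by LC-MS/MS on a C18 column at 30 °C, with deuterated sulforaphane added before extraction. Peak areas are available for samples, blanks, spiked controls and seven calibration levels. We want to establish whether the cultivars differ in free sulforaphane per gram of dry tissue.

Quantify the existing runs by ordinary internal-standard calibration, and leave the separation unchanged. Sulforaphane can decompose during chromatography when it spends minutes in a hot GC column, which calls for holding the oven at 150 °C until it elutes. These extracts were separated in liquid at 30 °C, so that cause of loss is absent, and no temperature change or search for a breakdown hump is needed.

Divide each sulforaphane area by the area of the deuterated standard. Fit that ratio against concentration for the calibrators, using weighting if scatter increases with concentration. Confirm that blanks are clean and that spiked controls meet the laboratory's acceptance limits. Reassay any sample above the calibrated range at a suitable dilution. Convert concentrations to micrograms per gram using the extract volume, dilution factor and dry mass.

Compare cultivars by one-way analysis of variance, treating the tray as the experimental unit. Inspect the residuals, then report Tukey-adjusted differences with confidence intervals. Describe the results as free sulforaphane, since the assay excludes protein-bound material and unhydrolyzed glucoraphanin.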